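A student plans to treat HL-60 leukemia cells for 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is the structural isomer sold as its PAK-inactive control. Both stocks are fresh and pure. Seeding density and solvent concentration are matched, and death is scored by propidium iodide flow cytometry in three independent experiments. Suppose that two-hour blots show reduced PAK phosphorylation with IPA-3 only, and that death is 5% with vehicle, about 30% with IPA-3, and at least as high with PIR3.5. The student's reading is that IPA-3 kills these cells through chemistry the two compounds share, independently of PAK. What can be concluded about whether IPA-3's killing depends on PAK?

Let's see what could have gone wrong first. Fresh, pure stocks make degradation products an unlikely culprit, and matched solvent and density take care of those explanations. The blots suggest that the pair behaves as advertised at two hours. PIR3.5 might affect PAK later, but even granting that it never does, what have we learned? We'd know that PIR3.5 can kill HL-60 cells without inhibiting PAK.

The student then carries that conclusion over to IPA-3, so what would make that step safe? An inactive analogue works as a control when it keeps all the unwanted activities at similar strength and loses only the intended one. But PIR3.5 earned its label by failing to inhibit a kinase. That doesn't establish that the two compounds have matching side effects over 48 hours in leukemia cells.

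They do share a disulfide, so thiol modification or redox stress is a plausible common cause. Yet moving the substituents around can change disulfide reactivity, uptake, lifetime in medium and which proteins get modified. The rearrangement was enough to change activity against PAK, so I can't assume it leaves every other target alone. Equal concentrations in the well needn't mean equal chemical stress inside the cell.

Would the numbers distinguish the possibilities? Perhaps both compounds add about 25 points of death through shared chemistry. Or perhaps IPA-3 adds its 25 points through PAK, while PIR3.5 adds as much or more through a toxicity of its own. Both give exactly these blots and these death rates, as could a mixture. Propidium iodide only tells us that membranes failed, so more replicates won't separate them. Nor does the blot prove the opposite case, since inhibiting PAK and killing cells needn't be causally connected.

To get further, we'd have to change PAK while keeping the compound the same. I'd test whether an activated, IPA-3-resistant PAK, verified to keep signaling during treatment, protects against IPA-3 but not PIR3.5. Selective protection would support a PAK contribution.

For now, I'd report that PIR3.5 is itself toxic at this dose and so cannot serve as a clean negative control for death. Whether IPA-3's killing depends on PAK remains unresolved.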